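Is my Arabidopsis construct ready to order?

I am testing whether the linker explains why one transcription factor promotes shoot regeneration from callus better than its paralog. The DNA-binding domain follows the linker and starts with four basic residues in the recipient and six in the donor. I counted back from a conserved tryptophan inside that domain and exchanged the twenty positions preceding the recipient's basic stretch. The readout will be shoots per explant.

**Best answer**

Six basic residues against four means that your "linker" includes two from the donor's basic stretch. Any loss of shoots could come from extending that DNA-binding motif. Line up the stretches at both ends, with a two-position gap inside the shorter. End the donor piece before all six, and restart the recipient at the first of its four, even though the protein gets shorter. Evidence that this affects activity comes from one mouse protein pair, so compare both designs with wild type at similar expression.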